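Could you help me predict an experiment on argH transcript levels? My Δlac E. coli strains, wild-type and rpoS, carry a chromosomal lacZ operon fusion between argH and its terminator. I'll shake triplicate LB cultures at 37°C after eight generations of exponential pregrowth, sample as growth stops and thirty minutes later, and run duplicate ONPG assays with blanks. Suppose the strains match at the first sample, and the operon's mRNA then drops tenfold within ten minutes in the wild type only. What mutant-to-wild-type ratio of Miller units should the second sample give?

Your fusion puts lacZ on the same transcript as argH, so it should follow the operon's transcription reasonably well. The question is whether enzyme activity can follow a rapid fall in that message. Miller units measure accumulated β-galactosidase per unit of culture density, and the enzyme is stable for hours. Once synthesis stops, its level falls mainly through dilution by growth, and your cultures have stopped growing.

The wild type will therefore keep nearly all the activity it had at the first sample. The mutant can continue making enzyme, but thirty minutes of slow stationary-phase synthesis adds little to a pool built up over generations. As a rough illustration, if it added 10–20% and the wild type added almost nothing, the ratio would be 1.1–1.2, which could be hard to distinguish from culture variation.

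To see the transcript drop, measure argH mRNA by RT-qPCR in rapidly stabilised samples. For the Miller units, expect a mutant-to-wild-type ratio close to 1, perhaps slightly above, despite the tenfold difference in mRNA.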